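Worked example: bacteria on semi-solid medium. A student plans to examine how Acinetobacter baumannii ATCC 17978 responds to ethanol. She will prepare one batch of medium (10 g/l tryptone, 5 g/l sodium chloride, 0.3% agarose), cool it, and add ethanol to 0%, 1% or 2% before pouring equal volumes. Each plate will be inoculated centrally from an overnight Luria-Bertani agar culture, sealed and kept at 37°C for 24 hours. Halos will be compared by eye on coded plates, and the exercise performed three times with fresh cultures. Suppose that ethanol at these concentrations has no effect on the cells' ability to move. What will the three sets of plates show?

A visible halo needs cells to multiply as well as move, so I first wonder whether ethanol could shrink it just by slowing growth. These doses are roughly 0.17 and 0.34 M. A. baumannii tolerates that range well and can use ethanol as a carbon source, while tryptone supplies ample nutrients on every plate. Growth may be a little slower at 2%, but an obvious difference by eye after 24 hours at 37°C would need substantial inhibition, which I would expect only at higher concentrations.

I also consider whether the surfaces differ, since this kind of spreading is sensitive to moisture. One batch of medium, equal volumes and sealed plates keep them comparable, and adding 2% liquid only dilutes the agarose from 0.300% to about 0.294%, which is too little to matter.

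If ethanol leaves movement unaffected, I therefore expect halos of broadly similar size at 0%, 1% and 2% in all three sets. Their outlines and density may vary, and one run may spread further than another, but the decoded plates should show no consistent ranking of size by ethanol concentration.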